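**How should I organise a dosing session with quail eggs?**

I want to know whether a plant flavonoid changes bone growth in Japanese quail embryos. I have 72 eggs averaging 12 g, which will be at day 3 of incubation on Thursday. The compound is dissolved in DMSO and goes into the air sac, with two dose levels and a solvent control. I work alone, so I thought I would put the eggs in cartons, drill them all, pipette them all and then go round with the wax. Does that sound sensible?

**Best answer**

Change the order so that each egg is sealed and lying on its side before you pick up another. In early chicken embryos, standing blunt end up for just a few minutes after a DMSO injection reportedly increases deaths. The embryo floats at the top of the yolk, so it probably meets concentrated solvent coming through the air sac. Tipping the egg over moves it away. Your cartons would leave the first eggs waiting longest, which could look like a treatment effect.

1. Incubate the eggs on their sides, and set up a bench rack that holds them that way.
2. Candle them, outline the air sacs and assign live eggs at random, mixing treatments throughout the session.
3. Get the labels, melted paraffin and solutions ready. Concentration in µg/µl is dose in µg/g times egg mass in grams, divided by volume in µl. Scaling the chicken volume of 20 µl by mass suggests trying 4 µl, so 1 µg/g would need 3 µg/µl.
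4. Disinfect and drill the blunt end of one egg.
5. Release the dose onto the inner shell membrane, leaving it intact.
6. **Wax the hole and lay the egg down within seconds.** Write your notes afterwards.
7. Put the eggs in random incubator positions, still horizontal, and resume turning.

This advice comes from bench experience with chickens, without a controlled comparison, and may not carry over to quail. Try a few solvent-injected and untouched eggs first, candling them over several days. If the solvent group does much worse, examine your time upright and any membrane punctures before reducing the volume.

Finally, if bone growth is unchanged, measure the flavonoid in a few embryos at each dose before calling it inactive. It may never have reached them.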